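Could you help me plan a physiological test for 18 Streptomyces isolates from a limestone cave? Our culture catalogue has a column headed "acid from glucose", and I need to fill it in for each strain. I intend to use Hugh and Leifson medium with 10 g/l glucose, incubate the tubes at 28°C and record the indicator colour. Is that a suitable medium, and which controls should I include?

Your medium is suitable. Glucose becomes a problem when cave Streptomyces are screened for halos on minimal CaCO₃ agar, where it suppresses carbonate dissolution by many strains. Your catalogue asks whether they make acid from glucose, and you will read an indicator with no carbonate clearing to score. The sugar is the substrate under test, so it has to be there.

1. Prepare the base with 2 g peptone, 5 g NaCl, 0.3 g K₂HPO₄, 0.03 g bromothymol blue and 3 g agar per litre of finished medium. Adjust it to pH 7.1. The low peptone content limits alkaline products that could hide weak acid production.
2. Autoclave the base, let it cool to about 50°C, and add filter-sterilised glucose to 10 g/l. Reserve some base without glucose for controls.
3. Stab two glucose tubes per isolate with fresh growth. Cover one with about a centimetre of sterile mineral oil, and leave the other loosely capped.
4. Inoculate a tube of the reserved base with each isolate. This shows whether a colour change depends on the sugar.
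5. Include uninoculated tubes, a known glucose oxidiser and a known fermenter from your teaching collection.
6. Incubate at 28°C and inspect regularly for about two weeks, since Streptomyces can be slow. Note growth as well as colour.

Yellowing in the open tube alone, usually starting at the surface, indicates oxidative acid production. Yellowing in both tubes indicates fermentation. Accept either reading only if that isolate's sugar-free control has not turned yellow. If a strain grows and the medium stays green or turns blue, enter "no acid detected". If it fails to grow, repeat it with a fresh inoculum.

Go ahead and test all 18 isolates with 10 g/l glucose, as you planned.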